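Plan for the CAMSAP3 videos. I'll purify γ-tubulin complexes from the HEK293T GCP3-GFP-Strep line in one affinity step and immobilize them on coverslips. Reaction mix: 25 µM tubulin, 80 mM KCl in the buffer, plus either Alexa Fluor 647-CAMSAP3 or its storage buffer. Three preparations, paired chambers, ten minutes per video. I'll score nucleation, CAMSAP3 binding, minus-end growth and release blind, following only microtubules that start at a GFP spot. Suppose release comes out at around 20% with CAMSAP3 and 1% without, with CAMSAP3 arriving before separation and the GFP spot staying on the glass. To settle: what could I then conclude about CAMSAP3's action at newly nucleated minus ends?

The comparison is between roughly 20% and 1% release from the same preparations, with tubulin, salt and storage buffer matched. Following only microtubules that start at a GFP spot largely excludes those formed spontaneously or nucleated by CAMSAP3 in solution, which matters at 25 µM tubulin.

One concern is that a single affinity step yields incomplete rings as well as complete ones, and incomplete rings might cap minus ends poorly. However, both chambers receive the same mixture. If weak capping alone caused release, the buffer chamber would show it too, and it shows only 1%. To explain the difference without any action on attached ends, CAMSAP3 would have to recruit a large new population of loosely held microtubules that then fell off unaided. The nucleation counts provide a check on this, and CAMSAP3 arriving before separation favours a direct role. Incomplete rings could still be the more susceptible ones, but that would affect which complexes respond and how often, leaving the dependence on CAMSAP3 intact.

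A second possibility is that apparent release reflects whole complexes coming off the glass, or CAMSAP3 merely decorating ends that were already free. The GFP spot staying behind argues against the first, and the order of events argues against the second. Subsequent minus-end growth would confirm that the end is uncapped.

The results would therefore support the conclusion that CAMSAP3 binds at or next to newly nucleated minus ends while they are still attached to γ-tubulin complexes, and promotes their release, by roughly twentyfold under these conditions. Where the freed ends elongate with CAMSAP3 on them, it also remains to decorate the growing minus end. The 20% applies to these preparations and this ten-minute window, and does not establish the frequency in cells or whether fully closed rings are equally susceptible.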